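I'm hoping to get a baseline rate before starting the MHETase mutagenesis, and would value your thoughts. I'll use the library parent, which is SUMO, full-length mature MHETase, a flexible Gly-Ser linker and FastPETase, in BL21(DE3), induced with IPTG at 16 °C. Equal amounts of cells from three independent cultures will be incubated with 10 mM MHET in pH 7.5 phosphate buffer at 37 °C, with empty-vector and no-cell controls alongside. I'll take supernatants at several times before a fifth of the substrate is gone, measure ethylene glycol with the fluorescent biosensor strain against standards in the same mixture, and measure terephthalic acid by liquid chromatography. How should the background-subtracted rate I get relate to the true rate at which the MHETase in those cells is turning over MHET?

Each MHET hydrolysed gives one ethylene glycol and one terephthalate, and BL21 should consume little of either. Your controls remove spontaneous and host hydrolysis, and early sampling keeps the slope nearly linear. Could fusing both ends inactivate MHETase? SUMO and a flexible linker are usually tolerated, and any misfolding would lower the true and measured rates together. FastPETase hydrolyses MHET so much more slowly that it would matter only if almost no MHETase worked. Restricted substrate entry likewise slows real turnover, which is what you're measuring.

So your background-subtracted rate should closely match the true MHETase turnover in those cells, with the two products agreeing roughly one to one.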